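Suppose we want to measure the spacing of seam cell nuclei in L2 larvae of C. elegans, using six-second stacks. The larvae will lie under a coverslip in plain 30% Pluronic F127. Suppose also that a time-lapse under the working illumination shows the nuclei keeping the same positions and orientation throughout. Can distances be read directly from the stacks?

Measured separation equals true separation plus any displacement between recording one nucleus and the next. Adults make that second term large, crawling roughly 100 µm per five seconds in set F127, so they need flattening with 30 µm spacers. These animals are larvae, which gel alone appears to hold. Results vary among labs, and uncompressed animals can roll during fluorescence imaging, so the deciding check is a time-lapse under the working light. Ours shows neither shifting nor rolling, making the displacement term negligible. Keep the bead-free mount and measure the distances directly.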